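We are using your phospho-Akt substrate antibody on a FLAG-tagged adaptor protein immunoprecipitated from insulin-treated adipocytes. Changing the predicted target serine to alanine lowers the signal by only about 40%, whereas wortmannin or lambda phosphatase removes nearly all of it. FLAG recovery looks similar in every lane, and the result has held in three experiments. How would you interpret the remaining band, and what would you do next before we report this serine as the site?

Most likely there is a second site. Your controls show PI3K-dependent phosphorylation, but S6K and SGK recognize similar motifs, and a comigrating binding partner could also contribute.

1. Repeat the IP after boiling in 1% SDS and diluting tenfold into Triton buffer. Losing the residual band implicates a partner.
2. If it persists, mutate other RXRXXS/T or RXXS/T sites, alone and with your serine.
3. Pretreat for 30 minutes with MK-2206 (1 to 5 µM) or rapamycin (20 to 100 nM). Sensitivity to both suggests S6K, while MK-2206 alone suggests Akt.
4. Map sites by mass spectrometry, with and without insulin. Include a second protease, since trypsin cuts within these motifs.

For now, report that the serine contributes to the signal. The 40% isn't its share of phosphorylation, because antibody affinity varies between sites.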